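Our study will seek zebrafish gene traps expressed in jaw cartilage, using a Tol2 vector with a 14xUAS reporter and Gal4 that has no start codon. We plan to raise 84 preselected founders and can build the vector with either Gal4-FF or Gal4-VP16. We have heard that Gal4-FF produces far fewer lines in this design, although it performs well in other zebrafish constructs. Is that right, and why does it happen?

**Rationale.** Yes, Gal4-FF gives dimmer injected embryos and no more than a third of the Gal4-VP16 yield in this design. Most likely, it activates the reporter below the level needed to see trap events. It may lack potency as a fusion expressed at endogenous levels, or unstable fusions or a construct error may leave little functional protein.

**Embryo comparison.** Before raising founders, we will sequence both vectors and inject each with and without transposase. We will image at three days with fixed settings, require darkness without transposase, and compare brightness in the remaining groups. Clearly dimmer Gal4-FF embryos will count against that vector even if some fluoresce.

**Yield.** We will count a line as a gene trap only if it also activates a UAS tester of a second color. From 84 founders, we expect about twelve lines across all tissues with Gal4-VP16, against four at best with Gal4-FF.

**Health.** Strongly fluorescent Gal4-VP16 larvae can lack gross defects, but we will compare jaw measurements between carriers and noncarrier siblings to detect subtle effects.

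**Decision.** The screen will use Gal4-VP16 by default.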